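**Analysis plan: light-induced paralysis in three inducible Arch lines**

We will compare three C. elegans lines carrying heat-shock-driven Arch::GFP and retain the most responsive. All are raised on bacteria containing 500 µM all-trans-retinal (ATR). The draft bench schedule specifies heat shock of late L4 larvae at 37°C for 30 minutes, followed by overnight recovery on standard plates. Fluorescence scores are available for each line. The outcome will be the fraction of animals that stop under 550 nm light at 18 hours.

**Schedule amendment.** Recovery will instead take place on ATR plates, at 20°C in darkness, until testing. Free ATR is thought to become insufficient about 6 hours after withdrawal, well before Arch reaches full effectiveness at about 12 hours. The draft schedule would therefore leave every line near zero and make ranking meaningless.

**Primary comparison.** We will divide the number paralyzed by the number tested for each line at each intensity, calculated as power over illuminated area and extending to 11–16 mW/mm². Only animals fed ATR while Arch accumulated will enter the ranking. Fluorescence will not count as evidence of loading.

**Controls.** Each line will have never-ATR and immediate-withdrawal groups, which we expect to look alike. At 24 hours, their fluorescent nonresponders will receive ATR for 3 hours and be retested. Restored paralysis will indicate missing cofactor.

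**Follow-up and limits.** Transfers to standard plates will wait until 24 hours, after which loaded Arch should function for another day. Because support for these timings is sparse and indirect, earlier transfers will require a pilot. Absent paralysis will not be interpreted as absent silencing.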